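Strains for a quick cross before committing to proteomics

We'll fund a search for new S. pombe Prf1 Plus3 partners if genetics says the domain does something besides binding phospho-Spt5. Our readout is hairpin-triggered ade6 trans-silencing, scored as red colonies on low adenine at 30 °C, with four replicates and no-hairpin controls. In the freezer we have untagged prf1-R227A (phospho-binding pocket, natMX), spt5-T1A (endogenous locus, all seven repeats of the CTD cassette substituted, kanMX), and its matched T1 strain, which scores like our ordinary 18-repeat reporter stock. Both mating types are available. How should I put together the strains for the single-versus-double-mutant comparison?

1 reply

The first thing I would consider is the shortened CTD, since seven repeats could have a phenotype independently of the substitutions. Does a normal score for the matched T1 strain rule that out? Ordinary cells barely trans-silence, so a weakened Spt5 could look identical until other defects expose it. Crossing your stocks would really make a triple mutant, altered in pocket, phosphosites and repeat number, and you could not assign its phenotype to the first two alone.

I can reason only as far as that doubt. What the few experimental results so far show, without an established explanation, is that seven repeats can make the double strongly synergistic where eighteen repeats give no clear enhancement. The single mutants give little warning. You could thus read separate functions into what behaves as one pathway at native length.

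Build spt5-T1A with all eighteen repeats substituted at the endogenous locus, verify its sequence, and cross it to prf1-R227A. Score the full-length double beside both full-length singles and your ordinary stock. Clear enhancement there would support the search, whereas a double resembling the stronger single would leave it unjustified.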